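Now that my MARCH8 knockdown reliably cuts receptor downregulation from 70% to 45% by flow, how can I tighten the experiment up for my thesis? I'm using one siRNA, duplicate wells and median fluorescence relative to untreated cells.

The most valuable addition is evidence that the effect comes from MARCH8 itself, because a single siRNA can give a very reproducible off-target result. Add two non-overlapping siRNAs, tested separately at 10 to 20 nM against a matched non-targeting control. Confirm each by qPCR, aiming for at least 70% knockdown, since endogenous MARCH8 is often hard to blot.

Then rescue with siRNA-resistant MARCH8, alongside empty vector and an inactive RING mutant such as W114A. Wild type should restore downregulation towards 70%, and the mutant should fail if ligase activity is needed. Use a fluorescent marker to gate on low expressers, because excess MARCH8 strips many proteins from the surface. If the siRNAs disagree, settle it with CRISPR knockout pools made with two separate guides.

Duplicate wells and medians are fine. Average the duplicates as one replicate and run at least three, preferably four or five, independent transfections on different days. Collect about 10,000 live single cells per sample, stain on ice, and keep detachment and cytometer settings constant. Subtract background using receptor-negative cells or an isotype control, then normalise each treated sample to untreated cells given the same siRNA. Show those untreated values too, since a higher starting level can change the percentage even when the same amount of receptor is lost.

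Plot every experiment as a point and report the difference with its 95% confidence interval. Use repeated-measures ANOVA, matched by experiment, with Dunnett's comparisons against the non-targeting control. Include your gating and representative histograms, which reveal whether all cells respond less or only a subset does.

If time allows, add a four- or five-point time course to distinguish slower downregulation from a lower final extent, and stain for a surface protein that MARCH8 doesn't target. Avoid transferrin receptor, which is a known substrate. A partial effect is entirely reasonable with residual protein or parallel pathways, so write that MARCH8 contributes to downregulation.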